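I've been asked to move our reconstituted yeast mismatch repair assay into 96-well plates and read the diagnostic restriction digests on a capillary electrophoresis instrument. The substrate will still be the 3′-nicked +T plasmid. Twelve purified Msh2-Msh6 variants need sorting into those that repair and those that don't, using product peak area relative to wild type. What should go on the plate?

A normal repair yield at one salt concentration can conceal a defective protein. Msh2-Msh6-S1036P repairs fully at 100 mM KCl, but at 140 mM it activates Mlh1-Pms1 poorly and its repair falls, while wild-type repair holds. That happens in the reaction, so sharper peaks won't reveal it. It's the sole known case, and I can only learn whether my variants share the behavior by testing them.

First I'll total the KCl in each well, including protein stocks and diluents, and equalize it across proteins. Then I'll lay out one block at 100 mM and another at 140 mM, each with every variant, wild type and background wells without Mlh1-Pms1. I also need nicking reactions for a denaturing gel and Southern blot. These need both concentrations too, because S1036P nicking recovers at 100 mM.

If wild type weakens at 140 mM, I'll try an intermediate concentration. A variant that drops alone goes down as salt-sensitive. One that tracks wild type in both assays at both concentrations gets listed as proficient there, with total KCl alongside.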